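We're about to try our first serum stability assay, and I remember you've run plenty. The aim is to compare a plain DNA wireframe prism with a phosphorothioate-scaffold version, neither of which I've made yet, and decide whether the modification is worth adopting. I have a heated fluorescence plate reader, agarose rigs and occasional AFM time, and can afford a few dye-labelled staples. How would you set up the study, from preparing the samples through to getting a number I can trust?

I'd measure half-life by FRET in the plate reader and check it against a gel time course. First establish that both versions fold equally well, or you'll be comparing folding quality.

1. Make the scaffolds by asymmetric PCR, using 0, 10, 15, 20 and 35% alpha-thio dNTPs, or just 0 and 20% if resources are tight. Substitute all four equally, so 20% is 160 µM normal plus 40 µM thio for each. Survival tends to peak around 15 to 20%, since less protects little and more impairs folding even while the PCR works well.

2. Fold about 20 nM scaffold with tenfold excess staples in TAE with 12 mM magnesium, annealing overnight. Use gels and AFM to compare folding with the plain version. The optimum may differ for your prism, so choose among those that fold cleanly with a pilot serum run.

3. Include a donor and acceptor, such as Cy3 and Cy5, on neighbouring staples about 4 to 5 nm apart. Make donor-only particles too, and a second reporter site if affordable, since FRET only reports locally.

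4. Remove free staples on 100 kDa filters at low speed, exchange into PBS with 2 mM magnesium, and recheck the gel.

5. Incubate triplicate wells at 10 to 20 nM and 37 degrees in a sealed black plate. Use your application's serum, or start with 10% FBS that hasn't been heat-inactivated. Aliquot a single lot, because activity varies widely. Add serum last and read every five minutes for 24 hours.

6. Include serum blanks, particles in buffer, donor-only particles in serum, and DNase I digests as the fully degraded baseline.

7. Take gel samples at 0, 0.5, 1, 2, 4, 8 and 24 hours. Quench with EDTA and treat with proteinase K at 37 degrees, checking that this leaves control particles intact.

8. Subtract blanks and calculate E = 1 − I_DA/I_D from the donor intensities with and without acceptor. Normalise E between intact and digested values, and find the halfway time. Repeat with three independent preparations on separate days, and report the ratio of half-lives with a confidence interval.

If the methods disagree, favour the intact gel band, which is also a workable assay by itself. Decide beforehand what gain you need, perhaps twofold and enough to outlast your experiment. Roughly twofold is a realistic hope. The staples remain unprotected, so if the gain is too small, try an oligolysine-PEG coating.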